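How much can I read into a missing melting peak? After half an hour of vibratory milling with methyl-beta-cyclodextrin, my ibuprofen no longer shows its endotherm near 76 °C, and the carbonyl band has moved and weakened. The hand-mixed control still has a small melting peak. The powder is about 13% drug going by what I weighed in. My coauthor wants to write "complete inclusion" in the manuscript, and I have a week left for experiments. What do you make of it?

The missing peak shows that little or no crystalline ibuprofen remains at that point in the scan, but it doesn't establish inclusion. Methyl-beta-cyclodextrin is amorphous, and drug dispersed between its molecules would also give no melt. The carbonyl shift fits either case, since breaking up ibuprofen's hydrogen-bonded dimers moves that band. Your loading is about 1:1 molar, so substantial inclusion is plausible, but "complete" is unsupported.

I'd spend the week in this order:

1. Run powder diffraction on the milled sample and the hand mix. Ibuprofen can melt into or complex with the carrier during heating, so DSC can miss crystals. Spike the milled powder with 1, 2 and 5% crystalline drug to estimate your detection limit.
2. Assay three portions by HPLC, alongside the hand mix. This checks that the 13% is present, intact and evenly distributed. Ibuprofen is fairly robust, so I expect it is, but a low-melting drug can stick to the jar or degrade at ball impacts and still look like a complex by DSC, diffraction and infrared.
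3. Mill each component separately, blend them, and repeat the DSC and infrared. Compare the melting enthalpy per gram of drug with pure ibuprofen, since a small peak in a blend may just reflect dilution. The broad water-loss endotherm overlaps this region, so dry samples over desiccant at room temperature first.
4. Start a phase-solubility series early, using about 0 to 20 mM cyclodextrin at fixed pH for 48 to 72 hours. Add ROESY in heavy water if available. These support binding and cavity occupancy, respectively, but only in solution.

Solid-state NMR would give the best evidence for the powder itself, if you can get time. Otherwise, briefly rinse both powders with cold hexane and assay the washings. Much less extractable drug after milling supports association, although drug trapped in the glass can also resist washing.

If diffraction and the assay agree, I'd write: "Co-grinding gave an amorphous product with no detectable crystalline ibuprofen, and spectral changes consistent with drug-cyclodextrin interaction, possibly including inclusion."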